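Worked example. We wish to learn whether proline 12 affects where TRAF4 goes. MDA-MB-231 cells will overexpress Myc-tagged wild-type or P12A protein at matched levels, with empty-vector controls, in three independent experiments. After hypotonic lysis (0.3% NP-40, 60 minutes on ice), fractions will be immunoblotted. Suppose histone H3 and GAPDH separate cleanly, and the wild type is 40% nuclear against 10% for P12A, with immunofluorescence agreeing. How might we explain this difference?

I'll imagine being a TRAF4 molecule in these cells. I am made in the cytoplasm, and at roughly 53 kDa, larger still as a trimer, I cross nuclear pores poorly without help. Where I settle depends on import, export and the partners holding me in each compartment.

Overexpression gives me many companions. Could we saturate our cytoplasmic anchors and spill into the nucleus? That could shift the absolute percentage, but the mutant is equally abundant and carries the same tag. Abundance alone cannot produce a fourfold difference, and endogenous TRAF4 is known to occur in breast cancer nuclei.

Then I spend an hour in cold hypotonic detergent. Active transport stops, and I might leak from the nucleus or pellet with cytoskeletal material, neither of which H3 and GAPDH would fully reveal. To create this result, though, that would have to affect the two variants very differently. Cells fixed for immunofluorescence never undergo that wait and show the same difference, so extraction is an unlikely explanation.

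Stepping back, I conclude that proline 12 promotes nuclear accumulation of TRAF4. It lies in a short basic stretch near the N terminus that resembles a nuclear localisation signal, so my leading explanation is that alanine weakens recognition by an import receptor or another partner that carries TRAF4 inside. Reduced nuclear retention or faster export could give the same steady state. I would distinguish these by comparing importin binding and testing whether the wild-type N-terminal segment, but not the P12A version, carries a large reporter into the nucleus.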